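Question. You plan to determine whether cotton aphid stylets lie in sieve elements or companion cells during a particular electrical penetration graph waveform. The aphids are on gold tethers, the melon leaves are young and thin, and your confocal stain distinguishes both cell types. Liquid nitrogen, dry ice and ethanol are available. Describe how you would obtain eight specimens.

Model answer. Telling these neighbouring cells apart would ordinarily be the worry, but the stain takes care of that. The remaining difficulty is keeping a precariously attached marker still through a violent treatment. Attachments that look secure can give way once loaded. Laser welds made too deep in fly embryos, for instance, initially restrain tissue but release when it pulls, probably because they are weaker.

Here the attachment is the aphid's grip, and the load comes from the coolant. Pouring directly onto the insect tends to carry it off with its stylets, leaving neither cell marked.

I would therefore freeze through the blade. With leaf and tether on a rotatable holder, I would turn the settled aphid to hang underneath, then pour on the opposite surface during the waveform. I would immediately add powdered dry ice and transfer the leaf to 95% ethanol for at least two days at −78.5 °C and one at −20 °C. Since only a third to a half of such freezes retain stylets, I would perform 16 to 24, plus extras for dissection failures.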